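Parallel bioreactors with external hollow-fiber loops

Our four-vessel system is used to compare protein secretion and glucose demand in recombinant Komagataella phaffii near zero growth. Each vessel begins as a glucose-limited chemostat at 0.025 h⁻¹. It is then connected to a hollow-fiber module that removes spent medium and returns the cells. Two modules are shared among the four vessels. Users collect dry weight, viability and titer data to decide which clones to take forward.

1. Book a module before inoculating, and count backward to allow for the batch phase and about 280 hours of chemostat feeding. This gives seven volume changes, calculated as dilution rate times hours.

2. Set the same earliest and latest connection times for every clone, and confirm steady state before connecting. Stable readings after five volume changes do not show that cultures will adapt equally to retention.

3. Never leave a running chemostat queued for a module. Postpone inoculation instead. Around a week of waiting adds few generations but can almost double maintenance and depress viability and biomass yield, making a good clone look poor.

4. Log actual durations and evaluate overruns separately, because pooling would confuse culture history with clone performance.

5. Fit maintenance for each vessel, allowing for secretion and measured viability, because the loop returns dead cells too.

6. Before widening the connection window, run replicates at two or more durations. The supporting evidence covers only one producing strain and establishes no safe cutoff.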